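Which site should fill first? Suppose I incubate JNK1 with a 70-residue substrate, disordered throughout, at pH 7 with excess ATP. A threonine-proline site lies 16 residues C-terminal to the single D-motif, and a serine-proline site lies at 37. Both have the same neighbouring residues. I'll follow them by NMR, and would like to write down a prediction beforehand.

Most people would ask whether one site is buried, but a fully disordered chain has no stable fold to bury it in.

More relevant is that your sites differ in two ways at once, in reach and in chemistry. When an enzyme holds a floppy chain at one point, it is tempting to rank targets by closeness. Yet if all are within easy reach, how readily each reacts on arrival can matter more. Here closeness points to the threonine and chemistry to the serine, so betting on the nearer site will probably give you the order backwards.

Predict the serine. For JNK1 sites about 13 to 43 residues downstream of the D-motif, distance does little, and serine reacts faster than threonine. Flanks can override that preference, but yours match. The strong effect of position is on upstream sites, which react very slowly, and you have none.

This rests mainly on one scaffold, and other labs' findings are mixed, so test it. Assign the peaks with single alanine mutants, fit both occupancies to p(t) = 1 − exp(−kt), and calculate r = k_fast/k_slow. If the sites are independent, a fraction r/(1 + r) of molecules will be modified at the faster one first, so expect a majority and not a strict sequence. Then exchange just the two acceptors and measure r again. The lead should follow the serine.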